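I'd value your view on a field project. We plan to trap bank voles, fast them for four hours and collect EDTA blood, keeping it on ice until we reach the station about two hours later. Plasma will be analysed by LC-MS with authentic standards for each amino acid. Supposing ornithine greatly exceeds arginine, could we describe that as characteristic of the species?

Misidentified peaks would be the first doubt for many readers, but your authentic standards address that.

My concern is the interval in which the specimen is neither analysed nor stabilised. Whatever can still transform will do so, leaving less of the original and more of its successor. Refrigerated respiratory syncytial virus illustrates this: its fusion protein spontaneously refolds, so untreated material stops representing fresh virus.

Your change would be enzymatic, with arginase probably making ornithine from arginine on the way home. I can only suspect this in voles, but it would produce exactly your proposed species trait.

Mouse blood chilled on ice for two hours can give arginine below 20 µM and ornithine above 150 µM, even when cleanly drawn. Bring a portable centrifuge, spin each sample immediately, and quick-freeze the plasma on dry ice before storing it at −80°C. For several voles, also hold half the blood for the full trip. If handling creates the pattern, the held halves should have less arginine and more ornithine.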